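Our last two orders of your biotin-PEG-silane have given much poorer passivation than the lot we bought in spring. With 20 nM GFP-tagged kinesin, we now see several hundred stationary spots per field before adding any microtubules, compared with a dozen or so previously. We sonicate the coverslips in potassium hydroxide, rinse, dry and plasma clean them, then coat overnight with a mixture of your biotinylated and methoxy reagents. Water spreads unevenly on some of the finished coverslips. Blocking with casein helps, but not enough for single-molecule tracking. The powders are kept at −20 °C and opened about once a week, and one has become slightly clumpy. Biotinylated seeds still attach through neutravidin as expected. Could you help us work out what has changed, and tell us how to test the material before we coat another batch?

The likeliest cause is moisture damage to the silane, given the clumping and uneven wetting, although a faulty lot is also possible. Hydrolysed silane condenses with itself and coats patchily. Seeds need very little biotin, so they can still attach. Please test the methoxy reagent too, since it provides most of the passivation.

First, dissolve a little of each powder in fresh anhydrous coating solvent at your usual concentration and temperature. Persistent haze suggests degradation, though a clear solution doesn't exclude it.

Then coat a few coverslips from one cleaning batch with methoxy reagent alone, your usual mixture, and unopened or spring material if available. Count spots with buffer, then with 20 nM kinesin before adding neutravidin. If only the mixture fails, suspect the biotin reagent. If methoxy alone fails but the reference passes, replace the methoxy. If everything fails, check the solvent, potassium hydroxide and plasma cleaner, and try freshly spun kinesin. If everything passes, test the neutravidin.

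Set the clumpy vial aside. Warm the others for 30 minutes before opening, and store single-use portions under dry gas with desiccant at −20 °C.

Please send us all the lot numbers, a photo of the clumps and your counts, so we can investigate and discuss replacement, especially if an unopened vial fails.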